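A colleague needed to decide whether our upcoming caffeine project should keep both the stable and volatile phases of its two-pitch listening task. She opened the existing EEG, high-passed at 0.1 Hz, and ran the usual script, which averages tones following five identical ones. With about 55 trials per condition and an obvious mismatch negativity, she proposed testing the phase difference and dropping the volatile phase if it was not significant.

Relabel before deciding. The phase difference is smaller than the overall mismatch and about twice as noisy, so 55 lightly filtered trials could miss it and cost you a useful manipulation. Accept deviants after at least two identical tones, and take each run's third tone as the standard. This roughly doubles the trials and lowers error by about 30%. Base the decision on that estimate. Since support comes from one paradigm, keep five tones as a check, where a similar effect with a wider interval suggests inadequate power.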